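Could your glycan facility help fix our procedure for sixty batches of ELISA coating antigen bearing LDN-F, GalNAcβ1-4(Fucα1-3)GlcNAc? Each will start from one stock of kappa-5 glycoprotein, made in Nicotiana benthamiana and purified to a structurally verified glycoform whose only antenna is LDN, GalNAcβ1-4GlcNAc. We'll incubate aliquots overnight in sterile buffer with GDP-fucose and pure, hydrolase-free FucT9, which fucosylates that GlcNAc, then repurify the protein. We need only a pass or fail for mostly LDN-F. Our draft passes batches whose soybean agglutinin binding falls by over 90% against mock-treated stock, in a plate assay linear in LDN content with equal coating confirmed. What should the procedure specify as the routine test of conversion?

We would be inferring a product from the disappearance of its precursor, so we should ask how else LDN could vanish between the stock tube and the plate reader. We begin with one verified glycoform whose only antenna is LDN. Variable plant processing is therefore already behind us, and soybean agglutinin has no competing galactose-ended antenna to report.

Overnight, the terminal GalNAc could in principle be clipped off, which would abolish binding just as convincingly as conversion. But that takes a hexosaminidase, and we have purified antigen, hydrolase-free enzyme and sterile buffer. Fucose in the wrong position could also mislead us, but FucT9 puts it on the very GlcNAc we want. Each antenna should therefore finish as either LDN or LDN-F.

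Next we repurify, discarding enzyme, nucleotides and inevitably some antigen. Even if recovery favoured one glycoform, we test the material we will actually use. Low recovery or poor adsorption could mimic conversion, but confirming equal coating closes that route, and the mock-treated stock accounts for the effects of handling.

On the plate, the GalNAc is still present in LDN-F, so we rely on the neighbouring fucose hindering lectin binding. Any residual recognition of the product would raise the signal and make us underestimate conversion, so it could not pass a bad batch. A multivalent lectin might also wash off disproportionately as its sites thin out, but our assay is linear in LDN content. A fall of over 90% thus means that less than about a tenth remains, comfortably beyond what "mostly" requires. Mass spectrometry or an LDN-F antibody on sixty batches would add detail that this decision does not need.

We should specify the soybean agglutinin assay as drafted, passing batches whose binding falls by over 90% against mock-treated stock at confirmed equal coating. In this defined reaction, we can be confident that the lost LDN has become LDN-F, and no further routine test is needed.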